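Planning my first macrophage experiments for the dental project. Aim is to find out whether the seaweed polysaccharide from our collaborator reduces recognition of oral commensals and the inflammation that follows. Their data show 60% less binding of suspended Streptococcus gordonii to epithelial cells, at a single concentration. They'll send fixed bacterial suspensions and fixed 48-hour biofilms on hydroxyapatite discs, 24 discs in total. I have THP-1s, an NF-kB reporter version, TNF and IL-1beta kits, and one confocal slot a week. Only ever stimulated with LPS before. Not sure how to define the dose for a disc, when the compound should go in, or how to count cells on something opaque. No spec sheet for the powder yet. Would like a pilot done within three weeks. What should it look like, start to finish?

I'd work out the conditions on suspended bacteria, then use just half the discs. Ask now for the powder's purity, molecular weight, sulfation and endotoxin level, the bacterial count per disc, and some blank discs. Wash all fixed material, quench with 100 mM glycine and wash again, since residual fixative harms cells.

In week one, differentiate THP-1s with 25 ng/mL PMA for 48 hours and rest them for at least 24, starting fresh batches weekly. Meanwhile, test the polysaccharide alone at 1, 10 and 100 µg/mL for reporter activation and toxicity. Run an endotoxin assay with a spike control, preferably recombinant factor C, because algal glucans can trigger LAL tests.

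In week two, use 50,000 macrophages per well in 96-well plates, crossing those doses with 1, 10 and 100 bacteria per cell. Add compound 30 minutes before the bacteria and leave it in. Collect at 6 hours for TNF and 24 for the reporter and IL-1beta, which may stay low with fixed bacteria. Include Pam3CSK4 at 100 ng/mL with and without compound, since inhibition there suggests an effect beyond bacterial attachment. To measure binding itself, count fluorescently labelled bacteria per cell after 30 minutes.

In week three, put twelve biofilm discs in 24-well plates, half with vehicle and half with your best nontoxic dose, then add about 200,000 macrophages, lifted with Accutase and prelabelled with CellTracker. Use four per group for cytokines and two for imaging at two hours, with blank discs treated alike. Define the dose as one disc of stated area per number of macrophages, because an MOI means little when only the surface is accessible.

Inhibition in suspension may not carry over to the discs. The matrix may shield bacteria from competition, and a long, charged polysaccharide could even bridge macrophages to it and raise TNF. That is only a possibility here, so check by reading cytokines alongside attached cell counts on both biofilm and blank discs.

Opacity is no obstacle to fluorescence. Rinse gently and fix the discs, invert them on a thin spacer in a glass-bottomed dish, and count five preset fields each. Count by CellTracker, since DAPI also stains the biofilm. A clear TNF change in either direction with unchanged viability would justify repeating on the remaining twelve.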